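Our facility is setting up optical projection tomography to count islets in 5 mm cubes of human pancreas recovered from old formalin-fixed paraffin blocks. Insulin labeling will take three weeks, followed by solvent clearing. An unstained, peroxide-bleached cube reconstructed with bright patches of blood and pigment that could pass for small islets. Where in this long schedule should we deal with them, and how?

Deal with them straight after bleaching, using copper sulfate while the cubes are still free of antibody.

Wash out the peroxide with two one-hour changes of PBS. Rock the cubes in 10 mM copper sulfate in 50 mM ammonium acetate (pH 5) for three hours at room temperature, protected from light. Follow with two more one-hour changes and an overnight wash, then permeabilize, block, and label.

It is tempting to quench last, as section protocols do, so that the effect is fresh for scanning. However, early treatment lasts for weeks, and late treatment of tissue being cleared suppresses the specific fluorescence as well. Your faintest islets could drop out of the reconstruction, and you cannot rely on washing to bring them back.

The size of that loss is uncertain, and not every lab sees the same outcome. First scan matched cubes with and without pretreatment at one exposure, with no-primary controls for each. Record background and islet brightness above background separately, both superficially and centrally. Proceed if only the background falls.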